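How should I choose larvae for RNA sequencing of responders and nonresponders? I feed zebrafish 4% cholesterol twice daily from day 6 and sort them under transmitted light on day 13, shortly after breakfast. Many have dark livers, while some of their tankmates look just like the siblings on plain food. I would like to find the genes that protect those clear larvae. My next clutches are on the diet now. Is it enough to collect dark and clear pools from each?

Liver darkening in cholesterol-fed larvae becomes stronger and more consistent over two days without food. Just after breakfast, roughly a third of responders can still look clear, so your "protected" pool may consist largely of larvae that would darken later.

Fast them for about 48 hours before sorting. One day is little better than none.

Give the last meal at 08:00 on day 13, move both diet groups to clean, food-free water at 10:00, and feed nothing further. At 10:00 on day 15, anesthetize and photograph them with fixed lighting, exposure and white balance. Support each visual call by dividing the liver's mean gray value by that of adjacent muscle, where lower means darker. Starvation can itself cause steatosis, so check that the fasted controls stay clear, and confirm lipid in spare larvae with Oil Red O.

Expect few clear larvae to remain in the cholesterol group. The timing rests on limited evidence, so follow some individuals at 0, 24 and 48 hours before paying for sequencing. Describe the phenotype as fasting-associated steatosis at 48 hours.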